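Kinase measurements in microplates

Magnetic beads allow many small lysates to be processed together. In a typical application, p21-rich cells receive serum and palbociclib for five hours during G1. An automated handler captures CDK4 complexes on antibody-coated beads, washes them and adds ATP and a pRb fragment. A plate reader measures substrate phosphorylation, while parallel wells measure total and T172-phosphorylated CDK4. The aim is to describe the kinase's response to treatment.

Use separate wells for p21 capture and cyclin D1 capture, and establish inhibition from the ratio of phosphorylated to total pRb in unfractionated lysate. Divide each well's signal by recovered CDK4, and report that recovery.

Cyclin capture alone can make an effective dose seem useless. The washer removes the inhibitor, and treatment apparently leaves active complexes p21-free, although most originally contained p21. Activity and T172 phosphorylation should therefore persist on cyclin beads while declining on p21 beads. Support comes from qualitative blots of one line, so confirm this divergence on your platform.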